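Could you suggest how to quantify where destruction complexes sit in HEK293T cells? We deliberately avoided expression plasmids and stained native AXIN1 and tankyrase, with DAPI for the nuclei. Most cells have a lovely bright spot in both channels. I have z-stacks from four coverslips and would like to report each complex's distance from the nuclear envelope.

Co-stain E1B-55k before measuring distances. This resident adenoviral protein pulls native AXIN1, APC, DVL2 and tankyrase into usually one 1–4 µm perinuclear aggregate, so your spot could be artificial even without plasmids. Segment E1B-55k in 3D, fill enclosed holes, and report overlapping spots separately from other foci. Observations are mixed across labs, and lying beside the nucleus does not prove an artifact, so check how many of your spots carry the marker. Confirm any localization after E1B-55k knockdown, using two independent siRNAs and a control, and in an unrelated line lacking the protein.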